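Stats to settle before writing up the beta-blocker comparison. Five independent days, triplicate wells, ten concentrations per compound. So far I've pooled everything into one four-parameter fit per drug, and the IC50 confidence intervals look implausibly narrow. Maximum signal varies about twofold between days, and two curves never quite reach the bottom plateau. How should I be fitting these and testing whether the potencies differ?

Fit each day separately and compare pIC50 values with n = 5. Pooling treats wells as independent experiments, which shrinks your intervals.

1. Average the triplicates and normalize to each day's uninhibited and full-block controls.

2. For incomplete curves, fix the bottom to the full-block control, or basal if you have none. If partial agonism is plausible, as with pindolol, extend the concentrations instead, because the higher floor may be real.

3. Compare pIC50 values by repeated-measures ANOVA, matched by day, followed by Tukey's test. Use a mixed model if values are missing.

4. Report mean pIC50 values and back-transform their differences into potency ratios, both with 95% confidence intervals.

State any constraints and the agonist concentration, since IC50 depends on both. If inhibition never reaches 50%, report IC50 as above the highest concentration tested.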